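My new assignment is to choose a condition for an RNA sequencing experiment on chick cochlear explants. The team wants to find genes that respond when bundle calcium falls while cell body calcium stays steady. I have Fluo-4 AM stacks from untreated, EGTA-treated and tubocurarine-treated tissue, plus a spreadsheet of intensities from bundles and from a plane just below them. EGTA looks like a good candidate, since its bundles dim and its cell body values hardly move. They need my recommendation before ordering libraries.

The whole design rests on those steady cell body values, so where were they measured? A plane just below the bundles cuts through the region where organelles apparently sequester Fluo-4. That punctate signal survives tip-link breakage, and it could look steady even if cytosolic calcium had dropped substantially.

Before choosing anything, I need to remeasure. I will turn the unsaturated stacks into side views and use lengthwise intensity profiles from each condition to see how deep the puncta go. Then I will box each healthy-looking cell from halfway down to just short of its base, lowering the upper edge for all conditions if necessary. Each mean intensity gets divided by its matched untreated mean, with bundles scored separately.

I expect EGTA to cut the basal signal by about half, probably because the cells hyperpolarize and their voltage-gated calcium channels close. Tubocurarine should lower it too. Trapping is only an inference, but these stacks will show whether the base responds. If it does, neither treatment isolates bundle calcium, and we should redesign before sequencing.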